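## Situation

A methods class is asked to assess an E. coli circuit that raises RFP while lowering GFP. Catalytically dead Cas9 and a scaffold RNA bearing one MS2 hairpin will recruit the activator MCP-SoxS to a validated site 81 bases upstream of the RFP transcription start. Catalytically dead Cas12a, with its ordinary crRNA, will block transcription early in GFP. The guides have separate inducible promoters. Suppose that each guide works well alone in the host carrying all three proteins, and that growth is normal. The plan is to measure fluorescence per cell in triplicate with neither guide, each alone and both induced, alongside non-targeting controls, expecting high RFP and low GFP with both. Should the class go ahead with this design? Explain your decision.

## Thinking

The only new thing in the doubly induced culture is that two working guides are present together, so I am looking for something that could fail only in that combination.

My first thought is competition for the Cas protein, which can weaken circuits when two guides share one pool of dCas9, though labs differ on how much activation suffers. Here, though, the scaffold RNA loads into dCas9 and the crRNA into dCas12a, and each protein recognizes its own RNA structure. Inducing one guide should not take protein away from the other.

Could the activator end up at GFP? It would if the repressing guide carried an MS2 hairpin, but this is an ordinary crRNA. Besides, that guide already represses well with MCP-SoxS in the cell, so any stray recruitment is too weak to matter.

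I also know that DNase-dead Cas12a usually keeps its RNA-processing activity, which makes me wonder about damage to the scaffold RNA. That processing depends on its own repeat, however, and the guides are separate transcripts. Activation already works with dCas12a present, and loading it with a crRNA gives me no reason to expect a new appetite for the scaffold.

The position of the activator would normally worry me, since bacterial activation is sensitive to shifts of a few bases, but this site is validated and works in this host. Burden is similarly unconvincing. All three proteins are already being made, growth is normal, and a second small RNA costs little. Making more RFP might lower GFP slightly through competition for ribosomes, but the activation-only culture will show that, and the non-targeting controls cover effects of the inducers.

That leaves the slow disappearance of existing GFP, which has to be diluted by growth. The same delay applies to the repression-only culture, so whatever induction time works there should work with both guides.

None of these objections survives, and I am quite confident of high RFP and low GFP, each near its single-guide level. The class should go ahead with the design as written.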